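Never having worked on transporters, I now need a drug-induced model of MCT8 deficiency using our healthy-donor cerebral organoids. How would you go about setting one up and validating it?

I'd use silychristin, a potent and fairly selective MCT8 inhibitor, and judge blockade by T3 handling. Don't require blunted HR and KLF9 induction, since weeks of silychristin plus T3 can raise both above T3 alone, as deiodinase inhibition does. The cause is unclear and lower doses may behave differently, so check the direction at yours.

First confirm MCT8 expression at your chosen organoid age by immunostaining, and check alternative transporters (MCT10, OATP1C1, LAT1 and LAT2) by qPCR.

Pilot 0, 1, 3, 10, 30 and 100 µM with DMSO fixed at 0.1%, using about six size-matched organoids each. Potency is submicromolar in monolayers, but protein binding and penetration can raise the dose needed. Preincubate for 24 hours, then add 1 to 20 nM T3. Standard B-27 contains T3, so use a T3-free equivalent.

Validate by reduced labelled T3 uptake over 5 to 30 minutes, or reduced T3 loss from medium by LC-MS/MS over 48 hours, with organoid-free blanks. Measure 3,3′-T2 and its product 3′-T1 too. An unchanged balance suggests transport inhibition, while a shift towards T2 suggests deiodinase inhibition, which a lysate assay can check. Triac bypasses MCT8 and should still induce HR and KLF9.

Take the lowest dose giving maximal inhibition with normal viability into a two to four week exposure, redosing at every feed and rechecking T3 loss. Include T3-free organoids as your deficiency benchmark, since blockade may not produce deficiency, and repeat across three batches, preferably with two or more donors.

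Confirm the main findings with SLC16A2 knockout or patient organoids, which are also your fallback if inhibition is weak or T3 signalling stays high. Remember that organoids lack the blood-brain barrier, a major site of the defect in patients.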